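Two neighbouring backbone angles may have to flip together before a simulated ring peptide can escape a wrong shape. If the protocol never achieves that flip, repeated runs agree and appear converged. A different protocol can expose the trap. In general, consistency within a method cannot reveal errors built into it.

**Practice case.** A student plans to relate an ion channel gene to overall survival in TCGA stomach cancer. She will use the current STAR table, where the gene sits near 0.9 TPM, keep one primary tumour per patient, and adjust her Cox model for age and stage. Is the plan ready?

| Part | Simulation | Survival study |
|---|---|---|
| Unvaried choice | Sampling protocol | Quantification pipeline |
| Reassurance | Matching runs | Narrow interval |
| Risk | Wrong shape accepted | Pipeline-dependent conclusion accepted |

**What to expect.** With weak expression, standard TCGA quantifications can correlate as poorly as about 0.4, moving the hazard ratio in either direction.

**Where the match ends.** Peptide protocols can be pooled because the true shape tends to recur. Nothing comparable is established here, so keep the estimates separate.

**What she must add.** She should download legacy RSEM values as well, choose her primary source before seeing outcomes, and retain patients found in both. After measuring correlation and agreement about the median, she should fit identical Cox models to standardised expression and report both hazard ratios, their intervals and the agreement.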